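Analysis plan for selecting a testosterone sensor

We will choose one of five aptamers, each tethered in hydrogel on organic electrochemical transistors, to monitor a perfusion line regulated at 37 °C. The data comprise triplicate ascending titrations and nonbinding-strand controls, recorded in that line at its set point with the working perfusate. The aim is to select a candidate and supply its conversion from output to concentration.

A screen for a neutral analyte can mislead when it is run at one temperature and the sensor is used at another. The unbound aptamer may adopt a different conformation, so that binding produces no signal or an opposite one. Here the titrations were collected at the regulated service temperature in the service medium. They already describe the relevant behavior, and selection will proceed directly from them without further temperatures.

We will subtract each stable baseline, retain the direction of the change S, and fit S = Smax·c/(K + c), with c denoting concentration, Smax the limiting response and K the apparent dissociation constant. Candidates qualify if their responses are repeatable, depend on dose and are distinguishable from the control. Among these, we will choose the one with the best concentration precision over the required range, since raw amplitudes vary between devices.

Unresponsive candidates will be excluded as unsuitable for this line, with no claim about their ability to bind. Unsaturated readings will be converted by c = K·S/(Smax − S), using the installed device's own fit.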